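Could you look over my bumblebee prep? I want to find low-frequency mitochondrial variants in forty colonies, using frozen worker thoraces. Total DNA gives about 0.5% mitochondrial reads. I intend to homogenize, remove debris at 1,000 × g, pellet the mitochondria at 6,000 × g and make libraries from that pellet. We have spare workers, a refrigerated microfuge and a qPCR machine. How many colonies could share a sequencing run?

Settle which pellet to sequence first, because that could change your coverage many times over. In moth thorax, much nuclear DNA escapes a 1,000 × g spin and comes down at 6,000 × g, leaving that pellet no richer in mitochondrial DNA than the starting tissue. The useful material is in the liquid above it. Bees may behave similarly, but the evidence comes from one moth species, so calibrate on your spare workers.

1. Dounce about three thoraces from one colony in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve some homogenate. Make every spin 10 minutes at 4 °C.
2. Remove cuticle at 1,000 × g and divide the supernatant among four tubes.
3. Spin one each at 2,000, 4,000, 6,000 and 8,000 × g. **Move each supernatant to a fresh tube**, and save the pellets for checking.
4. Spin those supernatants at 13,000 × g. Extract DNA from all eight pellets and the reserved homogenate.
5. Run qPCR for a mitochondrial gene and a single-copy nuclear gene. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), then enrichment as E = 2^(ΔCt of fraction − ΔCt of homogenate).
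6. Adopt the middle force whose final pellet has the highest E and enough DNA for a library. Too gentle a spin leaves nuclear material suspended, while too hard a spin takes the mitochondria with it.
7. Prepare each colony at that setting and build libraries from the 13,000 × g pellets.

For pooling, the expected mitochondrial read fraction is Ep/(1 − p + Ep), with your p = 0.005. If E were 50, that would be about 20%, so most reads would still be non-mitochondrial. Because qPCR can overstate the gain, sequence a few libraries first. Multiply the run's output in bases by the observed fraction, then divide by the mitochondrial bases needed per colony.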